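When a probe has trouble reaching its target, the measurement comes out low, and repeating it only reproduces the shortfall.

Embryologists risk this when staining RNA in whole mouse embryos. Weak early expression in the dense jaw can be invisible, possibly because probes enter poorly, although frozen sections show it. Staining more whole embryos would keep giving a late starting date.

Physiologists face it when calcium dye injected beneath a kidney's capsule leaves the collecting ducts almost unlabelled, probably through poor access. More recordings would supply more flat traces. Both groups need a different route to the target before they need more samples.

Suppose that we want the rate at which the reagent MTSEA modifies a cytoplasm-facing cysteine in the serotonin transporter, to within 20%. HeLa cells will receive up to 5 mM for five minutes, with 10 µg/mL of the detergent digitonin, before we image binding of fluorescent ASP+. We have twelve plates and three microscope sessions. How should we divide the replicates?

The rate is being inferred through a barrier, and restricted entry produces a bias that averaging cannot remove. Here the plasma membrane does what the jaw and kidney tissue are suspected of doing. Twelve plates could give narrow error bars around a misleading rate, while any daily change in leakiness would pass for a change in the protein.

Give the first session to access, because partial inhibition can reflect insufficient permeabilisation even with millimolar amounts of nominally permeant MTSEA. Combine digitonin doses from zero to past 25 µg/mL with MTSEA from 1 µM to 5 mM. Include reagent-free wells at each dose, both for normalisation and to confirm that membrane binding survives. Pick the lowest dose giving maximal inhibition. Then split the remaining plates between the other two sessions, using independent cultures at that dose, and let their scatter determine whether more are needed.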